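When can I borrow a number? I have been reading about antifungal peptides, where multiplying every dose that works in buffer by one factor for growth medium can halt yeast growth entirely. Some peptides weaken greatly and others don't, probably partly through differing salt tolerance.

In brain imaging, a faster fluorescent reporter of neuronal activity can give smaller peaks, partly because they fall between frames. Judged by the old reporter's norms, healthy mice look impaired. Both numbers quietly carry their original conditions with them.

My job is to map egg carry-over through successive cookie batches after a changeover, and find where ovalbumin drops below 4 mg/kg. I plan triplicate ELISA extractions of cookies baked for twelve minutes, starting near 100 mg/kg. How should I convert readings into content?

One conversion would have to span very unlike samples, and could make the last resemble the first. The early batches are my old reporter, and their recovery is my inherited norm.

The direction is something I have to know: ovalbumin recovery from cookies can slide from about 80% at 60–110 mg/kg to 35–40% at 3–6, despite tight replicates. Nobody has established why, and the evidence covers one kit and recipe. A high-level factor could halve my tail values and end the carry-over too early.

I will add egg before baking to make references at 0, 2, 4, 8, 20 and 100 mg/kg of finished cookie, extract them alongside the samples, and interpolate between neighbouring readings.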